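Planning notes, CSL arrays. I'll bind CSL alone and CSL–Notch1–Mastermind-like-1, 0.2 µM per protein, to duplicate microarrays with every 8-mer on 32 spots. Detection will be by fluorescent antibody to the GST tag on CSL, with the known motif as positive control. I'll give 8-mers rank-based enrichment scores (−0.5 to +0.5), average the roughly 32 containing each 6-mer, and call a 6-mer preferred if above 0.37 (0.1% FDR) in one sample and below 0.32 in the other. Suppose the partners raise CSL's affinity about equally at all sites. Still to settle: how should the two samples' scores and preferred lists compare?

Enrichment scores depend on how spots rank, so a uniform affinity gain may brighten the array while leaving the order essentially intact. Could noise across roughly 2,000 distinct 6-mers still create preferences? Each score averages about 32 8-mers, each on 32 spots, with duplicate arrays. Although those measurements overlap, scatter among well-bound sequences should be small against the 0.05 gap required. A borderline 6-mer may slip across 0.37, but is unlikely to fall below 0.32 as well.

The two samples' scores should therefore lie along the diagonal, with the known motif at the top of both. Both preferred lists should be empty or nearly so, consistent with unchanged specificity.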